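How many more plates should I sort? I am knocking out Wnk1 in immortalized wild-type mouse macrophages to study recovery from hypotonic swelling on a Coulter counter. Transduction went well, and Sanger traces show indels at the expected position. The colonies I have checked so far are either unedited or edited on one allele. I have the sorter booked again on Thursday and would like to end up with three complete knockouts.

Sorting more plates is the natural response, but it will probably give you more of the same. WNK1 helps cells restore chloride and potassium, and without it, ion loss promotes NLRP3 activation. Complete knockouts in your line probably undergo pyroptosis before forming colonies. Sorting earlier or nursing slow growers would leave that pressure in place, and heterozygotes are no substitute because they retain working WNK1.

Change the parent instead. Sizing cells generally needs no inflammasome, so obtain immortalized macrophages deficient in ASC, NLRP3 or caspase-1 and reuse your guides. Expect roughly a fifth of clones to be null, which makes 30–40 a sensible screen for three. Confirm them by sequence and immunoblot, and size them against control clones of that same parent.

Should you need the pathway later, grow up floxed Wnk1 CreERT2 macrophages, give 4-hydroxytamoxifen for 48 hours and assay without cloning.

The evidence here is limited, and the deaths have not been observed directly. Editing both parents side by side would show whether the background matters in your hands.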